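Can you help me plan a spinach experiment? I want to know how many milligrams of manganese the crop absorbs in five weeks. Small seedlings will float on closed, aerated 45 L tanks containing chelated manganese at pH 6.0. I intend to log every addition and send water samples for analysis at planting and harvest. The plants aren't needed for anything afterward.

Send the plants too. In closed, aerated deep-water lettuce, about half the manganese supplied is found in neither crop nor water, so loss from solution overstates measured uptake. Should spinach behave similarly, your answer would be inflated. The missing share runs from none to over half among systems, so water samples alone give an upper bound that no standard discount corrects.

Dry several whole plants to constant mass at 80 °C. Weigh and analyze young leaves, mature leaves, roots and remaining parts separately. Add up dry mass times manganese concentration, scale to the tank, and report that total.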